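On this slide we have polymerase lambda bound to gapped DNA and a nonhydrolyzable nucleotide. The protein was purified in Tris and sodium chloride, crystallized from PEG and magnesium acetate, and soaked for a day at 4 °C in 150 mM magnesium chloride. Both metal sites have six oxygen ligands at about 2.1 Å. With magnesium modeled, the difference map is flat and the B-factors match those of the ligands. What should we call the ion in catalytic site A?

We should call it magnesium. You would hesitate if the crystal had grown in concentrated calcium, which can remain the main occupant of site A after a day of soaking, even when site B has exchanged completely. In that case you would first refine a calcium/magnesium mixture.

But this crystal grew in magnesium acetate, and none of its solutions supplied calcium. The short bonds favor magnesium over sodium, and there is no extra scattering to explain. Keep magnesium in site A, refine its occupancy and B-factor normally, and finish the model.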